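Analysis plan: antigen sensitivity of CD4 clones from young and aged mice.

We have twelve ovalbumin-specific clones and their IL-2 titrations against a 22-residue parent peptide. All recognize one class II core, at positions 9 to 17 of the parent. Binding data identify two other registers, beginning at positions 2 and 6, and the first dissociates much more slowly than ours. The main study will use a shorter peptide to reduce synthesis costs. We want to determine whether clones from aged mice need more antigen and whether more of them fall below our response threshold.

The assay peptide must be settled before the age groups are compared. Starting at position 7, two residues before the core, would preserve the conserved backbone hydrogen bonds and remove both competing P1 anchors. However, native residues farther out can contribute severalfold to potency. Losing them could push the less sensitive clones below threshold and distort the comparison.

1. Use position 5 as the default start. The core's first residue, P1, is position 9, so this retains four native flanking residues, P-4 through P-1.
2. Make no further cut on account of the other registers. The P1 at position 2 is already gone. Keep the one at position 6 unless removing it demonstrably helps. Slow dissociation alone does not establish competition.
3. Leave the core native, since stronger anchors can improve binding while reducing recognition.
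4. Prepare the parent, peptides starting at positions 5, 6 and 7, and a position 5 peptide with glycines at 5 and 6. Hold the C-terminus and terminal chemistry constant. The glycine control separates length from side-chain effects, and should be expected to replace a useful flank only partly.
5. Titrate all five together on clones from both age groups. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). Report curves too weak to fit as not estimable.
6. Accept a shortened peptide only if it preserves both the parent's EC50 and its maximum across repeated experiments. If none does, use the parent. Suspect competition if disrupting another register improves activity.
7. Test all twelve clones with the accepted peptide. Compare log EC50, maximum and responder status between ages, accounting for clones that came from the same mouse.

The P-4 default rests on one MHC allele and mainly one epitope, so the pilot titrations will decide whether this epitope tolerates less.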